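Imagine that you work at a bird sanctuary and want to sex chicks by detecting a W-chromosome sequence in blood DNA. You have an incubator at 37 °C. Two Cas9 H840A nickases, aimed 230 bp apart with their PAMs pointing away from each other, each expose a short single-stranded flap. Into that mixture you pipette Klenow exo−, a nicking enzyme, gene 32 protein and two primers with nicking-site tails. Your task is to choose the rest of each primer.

Most of you would match the flap, add a couple of bases and check the overall melting temperature. Your females might then all look like males.

Follow the polymerase to see why. It leaves one flap, travels along the DNA and meets the other Cas9, which apparently will not budge. The new strand ends there. Now your second primer comes looking for its flap sequence, and that sequence is missing. All it can use is its 3′ overhang, the piece reaching into the space between the two Cas9 sites. Two bases will not hold, especially with gene 32 protein loosening duplexes.

So keep about 16 bases for the flap, and don't fuss over their melting temperature. Put your effort into the overhang. Grow it inward until its nearest-neighbor melting temperature, with tail and flap segment excluded, is above 50 °C. Do this for both primers, and you will have roughly 30–40 target-binding bases in each.

We infer the obstruction from this need for an overhang, and the number is empirical. With another polymerase, test several lengths yourself.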